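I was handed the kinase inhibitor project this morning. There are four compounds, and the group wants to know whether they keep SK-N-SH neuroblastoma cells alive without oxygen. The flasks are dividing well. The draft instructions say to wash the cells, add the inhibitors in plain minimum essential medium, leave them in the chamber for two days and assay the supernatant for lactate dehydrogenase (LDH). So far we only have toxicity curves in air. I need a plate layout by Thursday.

Plain medium means that these cells lose their serum but keep their glucose. That worries me, because they could come out nearly unharmed, leaving nothing to rescue. Without serum they should make less protein, and glycolysis may then cover their ATP bill. A cleaner LDH background is no use if I lose the injury to get it.

So I'll keep the full 10% fetal calf serum, with no overnight starvation. I can't count on a compromise of 1% either.

How sure am I? The effect comes from a single line, and labs using other cells get mixed results. Some non-neuronal tumour lines die more under hypoxia when serum is cut. Thursday's layout should therefore be a pilot, with and without serum, in both air and hypoxia, read at 24, 48 and 72 hours. I want definite but partial damage over the matching air control.

The evening before, I'll put fresh complete medium under 95% N₂/5% CO₂ for about 15 hours. Just before closing the chamber, I'll change the 24-well plates into it at 500 µL per well. Once the timing is settled, inhibitors or vehicle will go in at that change, with cycloheximide at 5 µg/mL as my protection control.

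Serum's own LDH just needs cell-free blanks of identical medium. I'll also reserve wells for Triton lysis in every condition, since cell numbers will diverge. Then percent release is 100 × (sample − blank)/(maximum − blank).

A spare plate will give me ATP per unit protein at around 12 hours. I won't lean on caspase-3, which may stay silent. If damage is weak, I'll look at serum and confluence as well as the seals.

Finally, kinase inhibitors can easily slow translation, and I'd expect that alone to protect. I'll measure protein synthesis for any hit before claiming a more specific mechanism.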